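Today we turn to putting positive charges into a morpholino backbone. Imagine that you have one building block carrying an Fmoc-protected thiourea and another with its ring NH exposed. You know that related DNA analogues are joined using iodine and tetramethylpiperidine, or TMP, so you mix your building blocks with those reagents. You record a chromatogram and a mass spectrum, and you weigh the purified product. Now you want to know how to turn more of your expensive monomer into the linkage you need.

Count the secondary amines in that flask. There are two, because TMP is one as well. We teach you to call it non-nucleophilic, and beside a primary amine that description serves. But the iodine generates a carbodiimide, and a morpholino NH does not win it outright. TMP takes a share, and those adducts become your biggest side products.

You might be tempted to add less, especially with a base-sensitive Fmoc group around. That still leaves two amines competing. Change the base to N-ethylmorpholine, whose nitrogen is tertiary and cannot give a lasting guanidine. Then use a lot of it. It is mild enough that Fmoc survives, and the excess pushes the yield up.

For a first attempt, dissolve 1.1 equivalents of amine in dry dichloromethane, add 1.2 of iodine, then 10 to 20 of N-ethylmorpholine, and finish with one of thiourea. Stir at room temperature and look for the combined mass of the partners less 33.99 daltons. Experience is confined to thymine and adenine monomers, so try other nucleobases on a small scale first.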